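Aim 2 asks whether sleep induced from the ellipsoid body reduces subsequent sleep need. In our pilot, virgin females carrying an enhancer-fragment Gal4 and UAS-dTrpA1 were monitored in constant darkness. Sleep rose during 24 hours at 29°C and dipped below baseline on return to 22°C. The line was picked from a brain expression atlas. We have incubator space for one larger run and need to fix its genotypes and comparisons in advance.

The natural follow-up would be more flies, both parental controls and an arousal assay. These could confirm real sleep and a reliable dip, yet miss that the brain causes the first and the ventral nerve cord the second.

We will therefore use the run to compare driver > dTrpA1 with and without tsh-Gal80, each with driver-only and effector-only controls. Beforehand, identically imaged GFP preparations must show that Gal80 eliminates cord signal and preserves ellipsoid body labelling. We will retain virgin females, darkness and the temperature schedule, recording two recovery days.

Each phase gets its own estimate: (experimental sleep − baseline) − (control sleep − baseline). The primary tests ask whether Gal80 changes these estimates.

Preserved induction with an abolished dip will mean that the dip needs tsh-expressing cells, probably in the cord, and will not be reported as rebound. Weakened induction will leave that unresolved. Survival of both will leave homeostasis plausible, while loss of both will prevent assigning either to our target alone. Precedent is limited, so no outcome is assumed. Regional localisation and arousal testing will follow.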